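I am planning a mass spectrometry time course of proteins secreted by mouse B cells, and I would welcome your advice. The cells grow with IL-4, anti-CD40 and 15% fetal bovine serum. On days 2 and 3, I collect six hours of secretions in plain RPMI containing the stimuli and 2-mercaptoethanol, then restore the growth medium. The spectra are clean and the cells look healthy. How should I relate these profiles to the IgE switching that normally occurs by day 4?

Normal IgE switching in this system draws on glucocorticoids in the serum, so your two collections will lower the very outcome you want to explain. Healthy cells and ordinary IgG1 levels will not reveal the loss.

Put 100 ng/mL corticosterone into the collection medium both times. It replaces the missing activity and contributes no protein to your spectra. Before correlating anything, compare day 4 IgE in supplemented and unsupplemented cultures with that in identically washed, solvent-matched cultures kept in serum. Tune the concentration to match that reference, because this dose has not been optimized.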